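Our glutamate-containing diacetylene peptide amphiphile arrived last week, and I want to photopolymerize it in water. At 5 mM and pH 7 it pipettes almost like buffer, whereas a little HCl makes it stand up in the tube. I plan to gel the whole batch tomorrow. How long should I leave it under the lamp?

Polymer grows where adjacent diacetylenes sit in the right geometry, which fibers in a thin liquid can already provide. Acid gelation can reduce the reaction, probably by shifting that geometry, so keep your batch at pH 7 for now.

Irradiate aliquots at pH 5, 7 and 9 without adding salt, taking spectra from 30 seconds through one hour. Pick the pH giving the greatest integrated absorbance between 400 and 700 nm, fine-tune it, and expose until that signal levels off. Support for a neutral optimum is limited, so trust your aliquots.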